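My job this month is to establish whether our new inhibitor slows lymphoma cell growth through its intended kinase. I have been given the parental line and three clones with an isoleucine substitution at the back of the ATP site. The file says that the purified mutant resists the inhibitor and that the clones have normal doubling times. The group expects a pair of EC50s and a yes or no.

What the file lacks is how well the mutant works without drug. Doubling time cannot tell me, since cells might tolerate losing half the activity by shifting work to another kinase. If our inhibitor catches that one too, the mutant-to-parental EC50 ratio could sit at or below one, and I might wrongly answer no.

So I will first measure phosphate transfer to a separate substrate per unit of enzyme. Autophosphorylation would not settle this. If isoleucine performs badly, I will try other residues.

Then I will check which related, coexpressed kinases we inhibit. Alongside our compound, my plates need a selective inhibitor of the suspected stand-in, another target inhibitor that misses the stand-in and that the mutant resists, and an unrelated drug. I will get confidence intervals from log ratios across independent runs.

Clear resistance confined to target inhibitors would support a yes. Sensitization to the stand-in's inhibitor, without sensitization to the other two controls, would mean this comparison cannot decide. Since compensation has little direct evidence behind it, I would then restore full kinase activity and see whether the sensitization goes away.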